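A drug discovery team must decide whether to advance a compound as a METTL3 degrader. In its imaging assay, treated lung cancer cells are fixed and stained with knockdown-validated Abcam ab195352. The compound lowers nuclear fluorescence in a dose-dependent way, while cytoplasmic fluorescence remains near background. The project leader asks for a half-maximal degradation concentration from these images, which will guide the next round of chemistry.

**1. Can these images supply a degradation potency?**

They cannot do so alone. Ab195352 largely fails to stain cytoplasmic METTL3, so protein that leaves the nucleus can appear destroyed. Passing a knockdown test does not show that every pool is visible.

**2. What should the team do before fitting a curve?**

It should blot whole-cell lysates and purity-checked nuclear and cytoplasmic fractions across doses. Ab195352 detects both pools on denaturing blots. Imaging should be repeated with Proteintech 15073-1-AP, diluted to best distinguish control from depleted cells in both compartments. As only one laboratory's evidence supports this antibody difference, the team should confirm cytoplasmic sensitivity using a positive control, the fractions and, ideally, tagged METTL3 expressed in depleted cells.

**3. How do the outcomes affect the decision?**

Steady total protein with cytoplasmic gain indicates relocalization, and optimizing against the original assay could select for compounds that merely move METTL3. Falling total protein is consistent with degradation, although reduced synthesis must be excluded. In that case, potency should be fitted to whole-cell abundance.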